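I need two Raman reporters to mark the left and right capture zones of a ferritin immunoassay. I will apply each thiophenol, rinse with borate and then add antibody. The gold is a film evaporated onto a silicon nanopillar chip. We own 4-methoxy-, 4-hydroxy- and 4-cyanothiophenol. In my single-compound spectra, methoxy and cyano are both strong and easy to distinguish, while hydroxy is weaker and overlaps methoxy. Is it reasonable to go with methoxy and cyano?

Yes, choose them on their spectra, as you have done. The electronic character of the substituent restricts the choice when thiophenols are added to a citrate gold colloid. There, displacing citrate weakens the charge that holds particles apart, donors such as methoxy can cause aggregation, and one shortlists by positive Hammett constant first. Your gold is a film fixed to a chip. It has no suspension to destabilize, so there is no reason to exclude methoxy on those grounds.

Apply each reporter to its own zone, keeping the droplets from meeting, and rinse away unbound thiol. Record spectra at several positions per zone using the laser power and exposure planned for the assay. Identify the cyano zone by its nitrile band near 2225 cm⁻¹. For the other zone, take a strong methoxy band that is clear in your own reference spectra.

Then add antibody and map the chip again. If both signatures remain well above background and each is confined to its zone, carry on with the ferritin standards.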